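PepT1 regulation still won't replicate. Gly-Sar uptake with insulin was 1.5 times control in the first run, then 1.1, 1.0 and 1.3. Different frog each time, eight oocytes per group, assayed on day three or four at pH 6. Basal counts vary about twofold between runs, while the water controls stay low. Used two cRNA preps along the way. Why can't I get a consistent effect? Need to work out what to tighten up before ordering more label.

My best bet is that frogs differ in insulin responsiveness. The effect averages only about 1.2-fold, which eight oocytes per group will often miss. Variable expression comes next, since cRNA prep and assay day both changed, and high expression could mask regulation. Low water counts rule out background, and twofold basal variation is ordinary.

Before ordering label, I'll put confidence intervals on each ratio and plot them against basal uptake, prep and day. Broad overlap would fit sampling noise, while smaller effects at higher basal uptake would suggest injecting less cRNA.

Next time I'll use one aliquoted prep, size-matched stage V to VI oocytes, gentle collagenase treatment and day three only. I'll fix pretreatment at, say, 1 µM fresh insulin for 60 minutes at pH 7.4, moving to pH 6 only for a linear, 10 to 15 minute uptake with Gly-Sar below its Km. I'll budget for 20 oocytes per group from six frogs, analyzing log ratios with frog as the replicate.

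A phospho-Akt blot on sibling oocytes needs no label and will show which batches respond. Even 2 mM K⁺ can blunt oocyte insulin responses, so I'll also pilot replacing any KCl with NaCl during treatment and uptake. PepT1 may not benefit and its baseline could shift, so each buffer gets its own untreated and water controls. If signaling stays weak, I'll try 50 nM IGF-1 or coexpress the insulin receptor. If it's strong and uptake still barely moves, I'll accept that the effect is small under these conditions.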